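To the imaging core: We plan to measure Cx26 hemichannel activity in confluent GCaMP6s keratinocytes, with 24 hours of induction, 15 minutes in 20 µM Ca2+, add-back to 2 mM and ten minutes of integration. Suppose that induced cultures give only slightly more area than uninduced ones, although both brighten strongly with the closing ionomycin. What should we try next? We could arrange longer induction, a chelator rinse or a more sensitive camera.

Reply: Poor detection would be the usual suspect, but a strong ionomycin response would show that the indicator and camera are adequate.

Consider instead that your preparation is designed around the start of a chain of events, while your number is collected mostly from its end. A treatment that primes the first link can weaken a later one. The resulting small signal then invites more of the very treatment that caused it.

Your low-Ca2+ step primes the channels, and their influx probably produces the spike in the first 20 seconds. Most of the area normally arrives afterwards, in a wave peaking at two to three minutes, which may be amplification by store release. Too much deprivation could disable that, so a chelator rinse might take you further the wrong way, and you could end up calling working channels inactive.

We would raise the starting Ca2+. In keratinocytes the wave can vanish at 20 µM while being present at 60 µM, and preserving it counts for more than maximal opening. Overlay your traces and look for a spike with nothing after it. Then run fresh cultures at 20, 60 and 100 µM for 15 minutes, with and without 100 µM flufenamic acid, keeping the 2 mM add-back. The threshold is uncertain, since the evidence covers one line, but if this is your problem the wave should return. Adopt the concentration with both phases and the widest blocked-to-unblocked gap.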